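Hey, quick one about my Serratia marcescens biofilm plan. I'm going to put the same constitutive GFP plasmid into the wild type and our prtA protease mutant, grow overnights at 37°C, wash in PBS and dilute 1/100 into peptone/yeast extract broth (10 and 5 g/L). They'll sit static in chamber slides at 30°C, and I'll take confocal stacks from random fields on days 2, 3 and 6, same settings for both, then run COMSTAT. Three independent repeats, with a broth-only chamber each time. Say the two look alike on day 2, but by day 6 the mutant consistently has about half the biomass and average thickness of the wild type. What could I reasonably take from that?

The timing is the most informative part. If the strains look alike on day 2, the mutant can evidently attach and establish an early biofilm about as well as the wild type. A gap that opens by day 6 points to a later stage, either continued accumulation or holding on to the cells already there. A twofold difference across three independent repeats, with random fields and fixed settings, is substantial, and the broth-only chambers cover medium background and contamination.

Since you're measuring everything through GFP, I did consider whether the cost of carrying the plasmid and making the protein could produce the gap. That cost can slow growth a little, but both strains carry the same construct under the same conditions, so it would have to fall much harder on the mutant. PrtA is a secreted protease, and there's no obvious reason why losing it would make a cytoplasmic fluorescent protein or its plasmid more expensive. The matching day 2 biofilms also argue against that, because an unequal burden should already be showing after the early period of fastest growth. The label might shift the absolute values slightly in both strains, but it isn't a plausible explanation for one having half the biomass of the other, and I wouldn't change the plan over it.

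For the analysis, average the fields within each repeat, so that your n is three, and plot biomass and thickness over time. Day 3 will help show when the strains begin to diverge.

You could reasonably conclude that the prtA mutant forms a normal-looking early biofilm but develops a thinner mature one, with about half the biomass. That supports a role for PrtA in building up or maintaining mature S. marcescens biofilm in static culture at 30°C, with little apparent need for it during initial establishment.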